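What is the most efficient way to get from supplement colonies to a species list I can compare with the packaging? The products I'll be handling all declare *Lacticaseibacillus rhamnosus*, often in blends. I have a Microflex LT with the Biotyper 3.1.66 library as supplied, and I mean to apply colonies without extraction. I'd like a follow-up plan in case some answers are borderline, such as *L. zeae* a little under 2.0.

Most people would first scan the lower matches for the declared species, then order 16S sequencing when it isn't there. Neither step settles this call. With your workflow, some *L. rhamnosus* isolates from supplements are returned as *L. zeae* at 1.700–1.999, with no *L. rhamnosus* among the top hits, and 16S does not reliably separate the two. Settling for the genus leaves you nothing to compare with the packaging.

Work on the basis that such an isolate is probably *L. rhamnosus*. Grow a fresh streak anaerobically on MRS for 72 h at 37°C, digest the cells with lysozyme and mutanolysin, and extract the DNA. Amplify with PrI/RhaII under the published conditions, including positive and negative controls, and check the products on 1.2% agarose. This pair detects *L. rhamnosus* without amplifying *L. zeae*.

Make that PCR your first follow-up for every weak *L. zeae* result. You can expect almost all to be positive. Verify those with a different species-specific PCR and put them on your list as *L. rhamnosus*, in agreement with the packaging.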